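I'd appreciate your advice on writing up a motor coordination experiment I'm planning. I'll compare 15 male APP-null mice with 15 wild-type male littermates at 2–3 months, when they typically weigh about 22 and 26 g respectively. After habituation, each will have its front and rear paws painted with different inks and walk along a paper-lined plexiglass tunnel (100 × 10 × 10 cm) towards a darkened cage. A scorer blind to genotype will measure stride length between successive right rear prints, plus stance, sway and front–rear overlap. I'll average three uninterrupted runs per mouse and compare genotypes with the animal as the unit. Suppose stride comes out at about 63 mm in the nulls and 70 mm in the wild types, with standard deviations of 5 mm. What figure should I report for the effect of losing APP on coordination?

The arithmetic is easy enough. The nulls' stride is 7 mm shorter, or 10%. With 15 per group and standard deviations of 5 mm, the standard error is about 1.8 mm, giving a 95% interval of roughly 3 to 11 mm. So the stride difference looks real.

But the nulls are also about 15% lighter, and smaller mice take shorter steps. Is that enough to matter? If their proportions are similar, length scales with the cube root of mass, and the cube root of 22/26 is about 0.95. A perfectly coordinated mouse of that size would then have a stride of roughly 66 mm. That accounts for about 4 of your 7 mm, and the remaining 3 mm is within your margin of error. This is only a rough estimate, because the weight difference could be partly fat or muscle rather than skeleton, but size could plainly explain much of the result. Littermates and blinding don't remove it, since the smaller body comes with the genotype.

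Stride also lengthens with speed, and an uninterrupted run can still be a slow one. If the nulls walk more slowly, that pushes in the same direction.

Since you are still planning, I would measure each animal's body or tibia length as well as its weight, and time or film the runs. Then compare stride with size and speed as covariates, checking that the groups overlap enough for the adjustment to be meaningful. Front–rear overlap and step-to-step variability bear more directly on coordination, and foot slips on a balance beam would be a useful independent measure.

From these numbers, you have no figure for the effect on coordination yet. Report that stride was 7 mm shorter (95% interval about 3–11 mm) in mice that were 15% lighter, and claim a coordination deficit only if the adjusted gait and foot placement measures support it.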